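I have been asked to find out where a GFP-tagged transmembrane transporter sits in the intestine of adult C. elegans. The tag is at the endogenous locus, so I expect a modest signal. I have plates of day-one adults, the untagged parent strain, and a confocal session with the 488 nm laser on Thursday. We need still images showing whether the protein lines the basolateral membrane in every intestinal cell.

Live, the gut granules would outshine this tag, and more laser would brighten both. I will therefore fix the worms briefly in 95°C water, without chemicals. That nearly eliminates gut autofluorescence, while membrane-anchored GFP generally keeps its brightness and position. I will add about 1 ml to rinsed worms, cool promptly, and use the shortest time that clears the granules, trying a few seconds to a minute. Soluble or peripheral proteins would fare badly, and heat rounds the lumen, so I will check my pattern against live siblings at identical settings.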